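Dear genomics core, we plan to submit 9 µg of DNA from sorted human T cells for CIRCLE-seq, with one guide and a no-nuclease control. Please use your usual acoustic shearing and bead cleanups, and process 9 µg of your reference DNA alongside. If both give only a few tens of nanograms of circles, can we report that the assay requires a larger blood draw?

Dear colleagues, your sample and its reference will pass through the same equipment. When two materials fare equally badly in a shared process, that points away from a fault in either material, but leaves open whether the losses could be avoided.

Here both would be sonicated, and both would then lose every fragment lacking an adapter at either end. Shearing may leave ends that are hard to ligate, though this hasn't been demonstrated as the cause. You could therefore report only that 9 µg is insufficient with our present workflow. The broader claim might exclude donors whose samples are perfectly usable.

Changing the fragmentation can greatly change circle recovery. With mouse DNA, enzymatic digestion can supply a reaction's 250 ng from roughly 3.5 µg. The evidence is slender, and we can only suspect a similar benefit for your cells.

We suggest first fragmenting 4 µg of reference DNA enzymatically to 300 bp, free of EDTA, then confirming the yield on spare T-cell DNA. Your two reactions need 500 ng of circles, or about 5.6% of your supply. Request more blood only if recovery stays under that mark.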